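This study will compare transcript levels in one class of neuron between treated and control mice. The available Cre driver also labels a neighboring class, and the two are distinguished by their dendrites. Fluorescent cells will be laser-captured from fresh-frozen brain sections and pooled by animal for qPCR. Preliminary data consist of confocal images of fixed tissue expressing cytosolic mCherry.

Cells should be labeled with Cre-dependent eNpHR3.0-YFP or ChR2-YFP, with no 2A or IRES separating opsin and fluorophore. Direct attachment to a multipass transmembrane protein preserves somatic and dendritic outlines through air-drying and solvents. Cytosolic mCherry disappears within minutes under those conditions, however bright it looks after fixation.

We will label roughly 10% of cells. Sections of 10–12 µm will dry for five minutes, then receive 75%, 95% and 100% ethanol for 30 seconds each and xylene for one minute. Each sample will comprise 100–300 somata, with RNA amplified before qPCR.

Before testing treatment effects, we will verify cell-type markers and reporter mRNA enrichment over unlabeled neighbors, aiming for about tenfold. Tissue evidence for retention is qualitative and limited to mouse dentate gyrus, so an unfixed pilot must establish that our two classes are distinguishable.

Should soma position prove sufficient for classification, we will pilot the current reporter before replacing it, embedding tissue fresh and holding sections frozen until rapid dehydration. That handling can preserve somatic tdTomato and EGFP, although mCherry may behave differently.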